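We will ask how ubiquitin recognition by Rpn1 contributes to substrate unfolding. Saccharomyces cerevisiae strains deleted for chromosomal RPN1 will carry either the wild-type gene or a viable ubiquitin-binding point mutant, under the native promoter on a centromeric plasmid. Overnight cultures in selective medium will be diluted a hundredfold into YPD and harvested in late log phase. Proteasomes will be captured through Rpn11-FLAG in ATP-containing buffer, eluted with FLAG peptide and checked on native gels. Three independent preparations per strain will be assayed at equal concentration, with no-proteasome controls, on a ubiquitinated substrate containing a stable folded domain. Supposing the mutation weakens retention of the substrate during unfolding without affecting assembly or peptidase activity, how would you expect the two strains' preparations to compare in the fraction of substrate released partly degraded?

Once the proteasome reaches the stable domain, unfolding competes with release. The fraction released partly degraded is the release rate divided by the sum of the release and unfolding rates, so weaker retention raises it.

Growth in YPD could allow plasmid loss, raising the possibility of proteasomes lacking Rpn1 altogether. A hundredfold dilution allows roughly seven generations, and centromeric plasmids are typically lost at around a percent or a few percent per division. However, RPN1 is essential and the plasmid is its only source, so selection continues in rich medium. Cells that lose it stop dividing after briefly using inherited Rpn1 of the same genotype. They remain a small minority in both cultures, and Rpn1 is a structural subunit needed to build normal 26S particles. Receptor-free proteasomes would have to perform a substantial share of the degradation to alter the comparison, which is implausible.

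The mutant preparations should therefore release a larger fraction of engaged substrate as a fragment containing the folded domain, despite similar native gels and peptidase activity. For illustration, doubling the release rate would raise 20% release to about 33%. Rpn10 and Rpn13 may keep the difference modest. Expressing fragment relative to substrate consumed will separate this effect from slower initial engagement.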